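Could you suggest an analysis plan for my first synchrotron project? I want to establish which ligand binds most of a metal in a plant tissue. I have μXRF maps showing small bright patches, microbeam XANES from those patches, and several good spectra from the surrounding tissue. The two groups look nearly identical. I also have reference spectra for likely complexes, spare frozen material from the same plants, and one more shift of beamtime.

Spend that shift first on a bulk spectrum. Good microbeam spectra require a fair amount of metal, so your surrounding points may be moderately enriched. Their resemblance to the patches then says nothing about dilute tissue, which could hold most of the metal on a different ligand.

1. Collect bulk XANES from the matched material, and rest your whole-tissue conclusion on it. Keep it frozen or use a broad beam on intact pieces, because grinding fresh tissue can mix the metal with vacuolar acids.

2. Mark each microbeam position on the map's intensity histogram, allowing for thickness, and label it high, moderate or low. If the low range is empty, reach it by counting longer, widening the beam or summing weak spectra.

3. On a representative map, divide the background-subtracted counts of all pixels in your sampled intensity range by the map total. Call this w. For a species with fraction f in that range, f_bulk = w × f + (1 − w) × f_rest, where f_rest is its fraction elsewhere. Without bulk data, you know only that f_bulk lies between w × f and w × f + 1 − w.

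4. Fit everything with one set of standards and one energy calibration, then check coordination with EXAFS. Similar ligands may be inseparable. For zinc, a malate component can also stand for citrate or the hydrated ion.

5. Try reproducing the bulk spectrum as a mixture of your microbeam spectra. Failure suggests a missed pool or a preparation artifact. Evidence on how much each contributes is thin, so compare intact and ground material if you can.

If your points match the bulk, or cover the concentrations holding most of the metal, you can generalize. If you cannot show either and lack bulk data, report the locations and their loadings, with whole-tissue speciation stated as undetermined.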